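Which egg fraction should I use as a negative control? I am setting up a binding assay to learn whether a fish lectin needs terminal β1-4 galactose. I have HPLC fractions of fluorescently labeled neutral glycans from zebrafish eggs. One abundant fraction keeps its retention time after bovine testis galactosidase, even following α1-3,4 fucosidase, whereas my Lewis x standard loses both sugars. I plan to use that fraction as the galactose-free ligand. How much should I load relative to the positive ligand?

Best answer: Use equal molar amounts, but first verify that fraction, because it could carry the very residue you want to omit. Zebrafish can add a β1-4 galactose onto the Lewis x galactose. Bovine testis galactosidase fails to remove it, and while it remains, the fucosidase is blocked too. Your standard lacks this addition, so its digestion offers no reassurance. If the lectin bound your supposed negative, you could wrongly conclude that galactose is unnecessary.

Get an LC-MS composition for every component. Free egg glycans often have just one core GlcNAc, so five hexoses, three HexNAc and two fucoses fit two ordinary Lewis x antennae. A sixth or seventh hexose suggests capping, though mannose is another possibility. Use MS/MS to locate the extra hexose, then settle its linkage with authentic standards, methylation analysis and NMR, or a β1-4-specific enzyme you have tested on a known cap. The pneumococcal galactosidase might work, but do not assume so.

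Until every component is cleared, label the tube "resistant, unresolved" and use a defined, galactose-free glycan as your control.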